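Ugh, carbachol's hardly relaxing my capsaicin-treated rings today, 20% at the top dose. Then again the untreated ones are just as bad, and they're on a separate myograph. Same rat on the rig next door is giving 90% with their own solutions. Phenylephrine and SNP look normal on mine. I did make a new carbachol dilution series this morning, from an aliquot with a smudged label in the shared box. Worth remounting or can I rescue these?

Don't remount yet, because the carbachol is much the likeliest culprit and the rings are probably fine. The untreated rings failing clears the capsaicin, next door's result clears the rat, and normal phenylephrine and SNP responses show the smooth muscle works.

1. Wash three or four times over 15 to 20 minutes, until you're back at baseline.
2. Borrow next door's working carbachol, preconstrict to your usual level and add 1 µM, then 10 µM, on both myographs.
3. If they relax well, bin your dilutions and make a new series from a clearly labelled stock or powder. Wash, rest for 20 to 30 minutes and rerun the curves, discarding this morning's.
4. If they still don't, swap to next door's Krebs, equilibrate for 20 minutes and retry, since both your myographs presumably share buffer. Check gassing, pH and temperature too.
5. If that fails as well, suspect endothelial damage during dissection or mounting, which SNP wouldn't reveal. That can't be rescued, so mount fresh segments, avoiding rubbing the lumen, overstretching or passing air through it.

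Put any spare artery in cold Krebs now, and pull that smudged aliquot from the shared box. As you don't know what was in it, only keep rings whose baseline and phenylephrine response return to their earlier values.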